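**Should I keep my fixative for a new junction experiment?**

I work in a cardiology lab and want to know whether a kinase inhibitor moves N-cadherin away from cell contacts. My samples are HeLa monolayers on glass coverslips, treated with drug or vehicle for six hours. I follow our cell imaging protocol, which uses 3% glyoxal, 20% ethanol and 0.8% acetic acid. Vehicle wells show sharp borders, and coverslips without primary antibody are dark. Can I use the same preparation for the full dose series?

Yes, keep it. The time to question that mixture is when you move to mouse heart tissue. In hearts fixed overnight and cryosectioned, even a little acetic acid can remove most of the N-cadherin contrast at intercalated discs. For that material, you would begin with 3% glyoxal in PBS alone and treat acid and ethanol as separate things to test.

Your samples are HeLa monolayers. Acidified glyoxal is effective in cultured cells, and your sharp borders and dark negative controls show that it works with your antibody. You have no reason to remove an ingredient.

Run the dose series with one batch of fixative and the same fixation time for every coverslip. Seed at equal density, because junction staining depends on how much contact the cells make. Stain the coverslips together, and keep the microscope settings constant and below saturation. Then measure intensity at contacts relative to the cytoplasm, choosing fields without knowing the treatment. Repeat on independent cultures, and use those cultures as your replicates.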